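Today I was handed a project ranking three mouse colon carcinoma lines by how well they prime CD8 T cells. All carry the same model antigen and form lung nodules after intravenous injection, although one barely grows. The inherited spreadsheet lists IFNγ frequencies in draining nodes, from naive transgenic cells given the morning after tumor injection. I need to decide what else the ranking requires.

Priming just after injection can overstate what a tumor does, probably because dying cells stimulate antigen-presenting cells. Established melanoma lung nodules, even small, stable ones, activate T cells in uninvaded nodes but yield few IFNγ producers. My slow grower could fail likewise.

I'll therefore rank on week-old tumors, keeping next-morning transfers as positive controls and unchallenged mice as baseline. I need CD69 at 24 hours, restimulated IFNγ at five days, and PCR confirming clean nodes throughout. CD69 without IFNγ would suggest incomplete differentiation despite sufficient antigen. Reports conflict, so I must test whether carcinoma behaves this way.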